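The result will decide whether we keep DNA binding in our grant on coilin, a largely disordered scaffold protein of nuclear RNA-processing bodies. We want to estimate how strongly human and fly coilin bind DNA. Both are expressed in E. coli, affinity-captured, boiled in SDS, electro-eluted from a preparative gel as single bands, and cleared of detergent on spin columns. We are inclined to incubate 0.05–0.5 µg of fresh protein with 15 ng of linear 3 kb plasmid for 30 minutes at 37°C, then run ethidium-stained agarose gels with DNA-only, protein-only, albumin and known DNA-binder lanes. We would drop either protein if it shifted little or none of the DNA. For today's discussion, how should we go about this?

Boiling in SDS unfolds coilin, but a largely disordered protein has little structure to lose. Its small folded regions may recover imperfectly, while binding through flexible basic stretches should survive. Residual SDS could mask those charges, although the spin columns should remove most of it. Ethidium lengthens and unwinds DNA, but rarely abolishes a shift caused by many bound proteins.

The quantities also look workable. At roughly 60 to 70 kDa, 0.05–0.5 µg is about 0.8–8 pmol of protein, against 8 fmol of plasmid. That gives one hundred to one thousand proteins per DNA molecule, enough for a clear shift provided that their binding sites are free.

That condition is doubtful. Coilin binds RNA and will meet abundant bacterial nucleic acid on lysis, carrying some through affinity capture. Boiling separates the complexes, but nucleic acids also migrate towards the anode, and electro-elution recovers any fragments lying in the excised slice. They are too large to be reliably removed with the detergent and can rebind once it is gone. A single band on a protein stain would not exclude them. Just 3% contamination by mass in 0.5 µg of protein equals the entire 15 ng of plasmid, and adding more protein adds more competitor. The two coilins could carry different loads, creating a false species difference. Albumin and the known binder would behave normally, while the protein-only lane could miss short, diffuse RNA, which stains poorly.

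Bacterial nucleic acid masking real binding is therefore a credible risk, though its size cannot be known beforehand. The assay should proceed with two additions. Treat both preparations with RNase and DNase before the preparative gel, so that the gel separates coilin from the enzymes and digested fragments. Then confirm that each final protein has a 260/280 nm absorbance ratio near 0.6. The concentration giving a half-maximal shift can serve as an apparent measure of binding strength, and neither protein should leave the grant unless a demonstrably clean preparation fails to shift the plasmid.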